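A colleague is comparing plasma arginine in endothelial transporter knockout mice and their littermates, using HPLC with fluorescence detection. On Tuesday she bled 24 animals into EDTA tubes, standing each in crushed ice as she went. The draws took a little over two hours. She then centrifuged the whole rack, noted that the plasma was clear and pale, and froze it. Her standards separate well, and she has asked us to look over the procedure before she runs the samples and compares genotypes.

The step that matters most is the wait before centrifugation. Two hours on ice can leave mouse blood with plasma arginine below 20 µM and ornithine above 150 µM, where a fasted, chow-fed mouse would be expected to have around 100 and 65 µM. The likely cause is arginase making ornithine and urea in the tube. Cold, EDTA and pale plasma offer no assurance against this, and good chromatography cannot recover what was lost.

Since arginine is her main outcome, she should collect again as follows.

1. Put the centrifuge at the bleeding station, and stagger the mice or bring in a helper.
2. Draw into EDTA and spin each tube immediately.
3. Take off the plasma, quick-freeze it and store it at −80°C, noting the time from draw to freezing.
4. Deproteinize promptly after thawing, since plasma carries arginase too.
5. Examine each mouse's results before averaging. Arginine normally exceeds ornithine, and a sharp reversal with a roughly unchanged sum suggests conversion. Arginine/(ornithine + citrulline) should be near 0.8 on chow, while conversion can take it below 0.1.

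If some waiting is unavoidable, she should first split blood from several mice of each genotype, separating half at once and half after the longest wait. The delay is acceptable only if its effect is small beside the genotype difference she seeks. This check matters because the evidence for the loss is preliminary, and its frequency and speed are unknown.

She should also consider the liver. Injury raises plasma arginase, so even matched delays could affect the genotypes differently. Alanine aminotransferase and arginase activity can flag that risk, although normal readings do not clear a sample.

Tuesday's plasma should not be reported as showing circulating levels unless validated against promptly processed samples. Tubes change unevenly, so no single correction factor will rescue it.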